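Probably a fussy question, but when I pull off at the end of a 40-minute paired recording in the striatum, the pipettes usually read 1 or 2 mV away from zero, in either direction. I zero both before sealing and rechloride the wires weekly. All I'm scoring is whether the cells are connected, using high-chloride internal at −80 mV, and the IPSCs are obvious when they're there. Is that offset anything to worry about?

No, a drift of 1 or 2 mV in either direction over 40 minutes is normal, and usually reflects small changes at the electrodes or residue on the tip. With high-chloride internal, the IPSCs reverse near 0 mV, so you have roughly 80 mV of driving force. The offset changes their amplitude by only 1–3%, which will not affect whether you score a pair as connected.

Keep zeroing and rechloriding as you are, with no correction or exclusions. I would only check the wires and bath reference if the offsets began regularly exceeding about 5 mV.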